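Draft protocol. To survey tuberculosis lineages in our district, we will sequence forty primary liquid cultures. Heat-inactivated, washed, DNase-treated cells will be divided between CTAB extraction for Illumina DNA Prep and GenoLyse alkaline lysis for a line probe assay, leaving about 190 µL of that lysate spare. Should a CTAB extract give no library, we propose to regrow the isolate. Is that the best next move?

Comments. The fallback passes over material that has been through a damaging treatment. Such material is often more informative than assumed, because a measurement may need only a little to endure. Bright fluorescent reporters can be seen directly even after paraffin embedding, probably because a fraction of the protein is enough.

Your counterpart to the paraffin section is the spare lysate. Dismissing it because tagmentation needs double strands could cost weeks of regrowth. Purified GenoLyse extracts can sequence comparably to CTAB extracts, by an unknown mechanism. Support is limited and doesn't establish how stored leftovers behave.

1. Pilot a few lysates now, extending the 95°C incubation to ten minutes.
2. Precipitate 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol, for an hour at −20°C.
3. Pellet, wash, redissolve and clean with an equal volume of AMPure XP beads.
4. Screen with a 600 bp mycobacterial PCR. Yield can mislead, as Xpert buffer extracts measure high but fail both PCR and library preparation.
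5. Sequence the positives, and regrow only where this route also falls short.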